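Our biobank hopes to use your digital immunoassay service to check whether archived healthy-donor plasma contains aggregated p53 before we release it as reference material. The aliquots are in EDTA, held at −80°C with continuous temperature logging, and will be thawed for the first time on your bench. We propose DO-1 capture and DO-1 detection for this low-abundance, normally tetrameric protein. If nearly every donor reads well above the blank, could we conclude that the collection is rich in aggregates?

Repeated freezing and thawing would be most people's first concern, but these aliquots will be on their first thaw.

The harder issue is that you would be diagnosing damage from a property that the intact protein shares. A single-antibody sandwich asks only whether several copies of a site travel together. For any protein that normally associates with itself, the answer can be yes in a flawless specimen.

In your case, one subunit of a native dimer or tetramer could attach to the bead while its neighbour takes up the detector. Control plasma does read high with DO-1 on both sides, probably for that reason. Your supposed result is thus what we would expect from a sound collection, and acting on it could condemn good material.

We recommend DO-1 capture followed by 0.3 µg/mL biotinylated PAb240, which sees p53 only once it has unfolded. This gives much lower control readings and far better discrimination of glioblastoma plasma. Its value for archive screening would still need establishing, and since PAb240 also binds unfolded monomers, a positive would need pull-down and super-resolution imaging before you called it aggregate.

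Please don't pick the detector from recombinant aggregates, as their stronger DO-1 signal points the wrong way. Send at least ten glioblastoma plasmas and ten control plasmas, collected and stored alike. We will try both detectors, and screen your archive with the one that resolves those groups while keeping controls close to background.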